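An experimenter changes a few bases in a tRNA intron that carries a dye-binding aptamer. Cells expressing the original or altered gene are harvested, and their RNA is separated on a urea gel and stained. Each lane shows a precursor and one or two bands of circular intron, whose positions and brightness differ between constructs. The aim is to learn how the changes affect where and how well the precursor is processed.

Each circle arises when an endonuclease cuts the precursor twice and a ligase joins the intron's ends. If the cuts follow positions a and b, the circle's length is L = b − a. Substitutions change L only by moving a cut, and they need not do so, because the eukaryotic enzyme is thought to measure largely from the tRNA body.

The substituted bases also end up inside the circle, which may remain partly folded in urea. Migration therefore depends on length, shape and possibly modification. One distance cannot determine three unknowns, so neither a reproducible shift nor a doublet establishes a different cut. The junction, however, records which ends were joined. This leads to the first three steps.

1. Write out the circle expected from each construct with unchanged cuts.
2. Reverse transcribe and amplify with divergent primers. Repeated copying around the template gives products spaced by L, supporting circularity.
3. Sequence the junctions, using several clones or each excised band, and align them to their own precursors. Exon bases gained or intron bases lost indicate new boundaries.

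Until then, describe the shift without suggesting altered cleavage. Matching junctions leave conformation and modification as leading but unproven explanations. Evidence on the size of such shifts is thin, so sequence every shifted construct.

Brightness addresses the separate question of efficiency. Processing turns precursor into circle, and both are seen through the aptamer, which gives two more steps.

4. Calculate circle signal / (circle signal + precursor signal) within each lane, across biological replicates. Precursor decay also raises this fraction, so compare both signals with a loading control.
5. Run precursors transcribed in vitro, staining with aptamer dye and then for total RNA. A lower ratio of aptamer to total signal than in wild type suggests misfolding, which confounds the efficiency estimate.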